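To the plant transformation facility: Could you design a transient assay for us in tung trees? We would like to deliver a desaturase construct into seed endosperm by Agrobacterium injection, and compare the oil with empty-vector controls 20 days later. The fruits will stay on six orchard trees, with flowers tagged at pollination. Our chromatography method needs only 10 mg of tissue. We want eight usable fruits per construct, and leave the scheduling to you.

Reply: People usually worry that the infiltrated patch will be too small to analyse, but a method needing 10 mg should cope.

Our concern is the long interval between damaging a developing tissue and collecting it. An early intervention can influence more of what the tissue makes, yet young tissue may fail slowly after injury, possibly because its cells are still dividing. If tung behaves that way, injecting as soon as there is endosperm could look successful for a week and deliver nothing at day 20. With one flowering a year, you would lose the season.

We base this on limited evidence from castor, which is in the same family. There, injection at 20–30 days after pollination aborts nearly every seed within 20 days. The working age is about 40 days, when oil is being made fastest, and 50–60% of fruits still abort. Later seeds survive better but have little oil left to make.

Tung fruits develop over months, so we would look for the equivalent stage by opening spares until we find well-defined endosperm that is accumulating oil. We would then pilot three ages spanning rapid oil synthesis, using an optical density of 0.2 and a second hole to vent each seed. Each group would be scored for survival and expression at the full 20 days, and we would adopt the earliest age that supplies enough. Please reserve at least 20 fruits per construct at each age, which would give your eight if 40% survive and all of those express.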